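A hasty reader takes a failed rescue as proof that a small RNA doesn't pair with its messenger. The test mutates the RNA, then changes the messenger to match. Yet if the same bases contact two sites and both are needed, the mutation breaks two contacts, the repair restores one, and a real interaction is dismissed.

Modellers can be misled when they shuffle a simulated neural network's learned connections and credit the collapse to lost wiring. Shuffling can also leave some neurons short of inhibition, probably destabilising activity. In both cases, the intervention damages more than its designer has counted.

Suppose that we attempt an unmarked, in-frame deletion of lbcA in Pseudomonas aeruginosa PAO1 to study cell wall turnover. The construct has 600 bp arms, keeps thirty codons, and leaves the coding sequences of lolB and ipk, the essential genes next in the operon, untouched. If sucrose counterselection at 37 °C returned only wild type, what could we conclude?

Here too, one edit is assumed to remove one function. Where functions share material, their combined loss is charged to whichever was being studied. The LbcA protein corresponds to the learned wiring, and downstream expression to the stable activity that shuffling also disturbs. Losing an internal promoter or destabilising the transcript could kill the mutant and make LbcA seem indispensable. Unlike a damaged simulation, however, a missing mutant can't be inspected, so we need another allele.

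We could conclude only that this allele is hard to recover. Keeping the frame doesn't guarantee downstream expression, and lbcA can in fact be replaced by the aacC1 gentamicin cassette, although only in the operon's direction. Rescue by the cassette's promoter is the probable but untested reason. Build that replacement with the promoter included and no terminator, preserving lolB's ribosome-binding site and start codon. Counterselect on sucrose with gentamicin, verify that the vector and every intact lbcA copy are gone, and never excise the cassette.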